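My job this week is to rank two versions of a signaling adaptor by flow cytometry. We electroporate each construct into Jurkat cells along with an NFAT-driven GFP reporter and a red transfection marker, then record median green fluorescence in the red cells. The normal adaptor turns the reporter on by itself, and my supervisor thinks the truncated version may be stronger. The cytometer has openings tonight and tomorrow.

I want tonight's slot, roughly 9 hours after electroporation. By tomorrow, both overexpressed adaptors could have saturated the cells' response and look identical despite a real difference. Measuring fluorescence does not remove that biological ceiling.

I will divide each median by that of a neutral plasmid control collected alongside it, then compare inductions. GFP needs time to mature, so 9 hours is only a first guess. For tomorrow, I will prepare twofold adaptor dilutions at constant reporter and total DNA, and rank the constructs where both exceed background and still rise with dose.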